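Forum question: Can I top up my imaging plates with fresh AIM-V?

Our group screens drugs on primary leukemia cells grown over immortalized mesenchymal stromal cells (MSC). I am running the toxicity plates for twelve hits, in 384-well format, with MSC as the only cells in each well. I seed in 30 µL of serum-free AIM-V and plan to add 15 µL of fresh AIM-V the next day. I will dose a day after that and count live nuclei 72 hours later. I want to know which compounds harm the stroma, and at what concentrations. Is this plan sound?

Best answer: Yes, go ahead with fresh medium.

Fresh serum-free medium is a concern when it carries primary leukemia cells onto an MSC layer. The layer can then develop holes and pull into mixed clumps that software cannot count, which is why those cells are best suspended in medium previously conditioned on MSC. Your wells contain only MSC, and stroma alone stays intact after such an addition. You can run an ordinary toxicity assay.

1. Wash the MSC and seed them in 30 µL of AIM-V, at a density that gives a continuous layer with separable nuclei.
2. The next day, gently add 15 µL of fresh AIM-V to every well, including the controls.
3. After another 24 hours, check that the layer is even, and add a dilution series of each compound in minimal volume. Cover the concentrations that were active against leukemia cells and extend above them where solubility allows. Keep the solvent concentration equal throughout.
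4. Put replicate vehicle wells and a known cytotoxic control on each plate, and spread replicates across positions.
5. After 72 hours, stain with your nuclear and viability dyes and image all wells with the same settings. Look over a few images to confirm that the software outlines individual nuclei.
6. Calculate percent survival as 100 times the live count in a treated well, divided by the mean live count in that plate's vehicle wells.
7. Fit survival against log concentration to estimate the half-maximal concentration. If a compound shows little effect over the range, report that without extrapolating, and confirm the active compounds on another day.

If the vehicle wells look healthy and counts fall with increasing dose, read that as an effect of the compound on the stroma. It may reflect killing, slower growth or loss of adhesion, and the dead-cell stain will help you interpret it.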